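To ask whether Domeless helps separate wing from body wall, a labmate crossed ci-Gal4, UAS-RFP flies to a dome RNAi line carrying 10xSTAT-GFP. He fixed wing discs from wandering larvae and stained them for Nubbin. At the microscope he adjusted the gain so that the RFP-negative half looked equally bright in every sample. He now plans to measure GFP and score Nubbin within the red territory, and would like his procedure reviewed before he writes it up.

Equalizing the RFP-negative halves erases part of the phenotype. Normal JAK/STAT activity turns down the gene for its ligand, Unpaired (Upd). Cells stripped of Dome overproduce Upd, which spreads to cells that still have receptors. Posterior signalling should thus exceed normal, sometimes enough to produce wing tissue in the very territory he intends to ignore. I recommend five changes, of which the first two matter most.

1. Add a cross with Dome lacking its intracellular domain, and base claims about local requirements on it. This dominant-negative receptor captures Upd, whereas RNAi against dome or stat92E lets it escape. Allow for a possibly weaker block.

2. Image again at one fixed gain, including age-matched larvae without the hairpin. Subtract background, then express anterior GFP relative to control anteriors and posterior GFP relative to control posteriors. His current scaling makes the posterior look normal by construction and makes the anterior loss look too large.

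3. Probe upd transcripts in early, mid and late third instar discs. Controls should refine a broad distal pattern into five hinge spots, while depleted tissue should stay broader and stain more strongly. For independent support, look for persistent pouch expression in stat92E mutant clones.

4. Score fate outside the red territory too, looking for ectopic Nubbin together with diminished mirror.

5. If extra wings appear, combine dome RNAi with the dominant-negative receptor. The hairpin must recognize the deleted intracellular portion, or it will silence the trap as well. Loss of the extra wings would implicate escaping ligand.

He should not expect a swap to hh-Gal4 to give the reverse picture. Posterior cells rely on the pathway to survive and cycle in the presence of Engrailed, so blocking it there costs much of the compartment. His write-up should also avoid assuming a fold increase, a signalling range or direct repression of upd, since none is established.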